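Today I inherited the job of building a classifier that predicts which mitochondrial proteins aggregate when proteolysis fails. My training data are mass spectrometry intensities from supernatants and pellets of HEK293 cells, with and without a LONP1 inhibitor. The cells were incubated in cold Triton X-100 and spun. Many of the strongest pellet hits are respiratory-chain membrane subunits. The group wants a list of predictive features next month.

My labels need checking first. Membrane subunits can pellet from mild detergent without forming resistant aggregates, so my model might simply learn to recognize transmembrane helices.

I'll request split lysates, with one half sonicated in detergent on ice before identical spins, and calculate pellet/(pellet + supernatant) for both. Known matrix aggregates must stay down while VDAC is extracted. I'll label proteins positive when their inhibitor-induced excess survives, and put released proteins in a separate sonication-sensitive class. Until then, I can only model reduced extractability.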